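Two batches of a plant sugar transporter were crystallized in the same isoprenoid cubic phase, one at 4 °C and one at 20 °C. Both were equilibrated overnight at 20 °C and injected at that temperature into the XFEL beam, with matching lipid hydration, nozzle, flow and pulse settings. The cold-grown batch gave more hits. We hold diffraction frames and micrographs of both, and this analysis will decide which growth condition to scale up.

Hits arise when a pulse meets a diffracting crystal, so their frequency reflects crystal concentration, size and order, together with the thickness of material crossed. Thickness can confound a temperature comparison when cubic phase is extruded cold, since it may stiffen, broaden and form lumps under the beam. Here, matching mesophases were both equilibrated and delivered at 20 °C. We will therefore read the difference in hits as a property of the crystal batches, with no adjustment for stream diameter.

Both datasets will be processed with identical peak-finding and indexing settings. We will report hit rate, indexed share of hits and indexed frames per collected frame, with their variation across runs. Crystal counts and sizes from the micrographs will show whether cold growth supplied more crystals or larger ones.

Diffraction quality will be assessed from resolution, signal-to-noise and half-set correlation after merging matched numbers of patterns. Provided its quality is no worse, the condition giving more indexed patterns per microlitre will be scaled up.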